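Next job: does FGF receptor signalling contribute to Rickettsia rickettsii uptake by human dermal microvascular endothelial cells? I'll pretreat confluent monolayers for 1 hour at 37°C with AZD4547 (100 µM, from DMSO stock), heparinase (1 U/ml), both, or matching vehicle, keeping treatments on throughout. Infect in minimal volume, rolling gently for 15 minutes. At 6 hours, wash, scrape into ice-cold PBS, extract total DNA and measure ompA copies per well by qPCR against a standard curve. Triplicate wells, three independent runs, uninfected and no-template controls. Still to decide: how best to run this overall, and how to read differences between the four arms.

Lower the AZD4547 dose before running this, because a drop in ompA at 100 µM could not be attributed to FGF receptors. The drug inhibits FGFR1–3 at nanomolar concentrations. At 100 µM it will also inhibit VEGFR2 and other kinases, and will probably injure the monolayer. Detached cells take their bacteria with them, so toxicity would look like reduced uptake.

I will titrate roughly 10–1,000 nM and use the lowest dose that blocks FGF2-induced FRS2 phosphorylation without reducing viability. I will normalise ompA to a single-copy host gene. Since washing leaves attached bacteria behind, I will also use differential inside/outside staining at 30–60 minutes to measure entry itself.

With those changes, reduced entry with AZD4547 supports a role for FGFR kinase activity, which receptor knockdown should confirm. A reduction with heparinase implicates heparan sulphate, though not necessarily FGFR. No extra reduction with both fits a shared pathway, provided neither has already reached the assay floor. A further reduction suggests separate contributions or incomplete inhibition. Each independent run counts as one replicate.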